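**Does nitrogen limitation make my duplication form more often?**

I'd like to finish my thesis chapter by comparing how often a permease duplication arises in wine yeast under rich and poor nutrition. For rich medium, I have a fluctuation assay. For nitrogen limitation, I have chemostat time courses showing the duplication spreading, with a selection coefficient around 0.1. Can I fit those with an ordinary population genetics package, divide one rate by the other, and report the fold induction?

That could produce apparent induction where none exists. Such packages commonly assume Wright–Fisher dynamics, which leave out culture start-up, nutrient-dependent growth and overlapping generations. Around s = 0.1, the fitted rate tends to be three to five times the truth, with credible regions that exclude it. Fitness still comes out correctly, so a competition assay would raise no alarm.

First, write a vessel model containing the parent, the duplication and rival beneficial mutants. Give each a growth rate gᵢ = rᵢS/(S + k), for maximum rate rᵢ, nitrogen concentration S and half-saturation constant k. Densities change as dxᵢ/dt = xᵢ(gᵢ − D) and nitrogen as dS/dt = D(S₀ − S) − Σxᵢgᵢ/Y, for dilution rate D, feed concentration S₀ and yield Y. Selection is s = ln(2) × (r_variant/r_ancestor − 1).

Second, run it from inoculation, sampling Poisson counts of divisions, washouts and mutations over short intervals. A generation is ln(2)/D, and counting should start when yours did.

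Third, generate 10,000–100,000 runs from wide log-uniform priors and train a neural posterior estimator, ideally a spline flow. Confirm that fresh training sets give similar answers.

Fourth, fit each replicate, trimming to the first sweep if late rises and falls damage the early fit. Test different rates and effects for the rivals.

Fifth, give both models simulated chemostat data with known parameters near yours, and record rate inflation and interval coverage. The factor I quoted has a narrow evidential basis, and testing the package on its own simulations would conceal the problem.

Finally, take the chemostat rate, or the package's rate divided by your measured inflation, and compare it with the fluctuation rate in matching units, propagating both uncertainties. Treat any remaining excess as suggestive, because the numerator is still a model-dependent estimate.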